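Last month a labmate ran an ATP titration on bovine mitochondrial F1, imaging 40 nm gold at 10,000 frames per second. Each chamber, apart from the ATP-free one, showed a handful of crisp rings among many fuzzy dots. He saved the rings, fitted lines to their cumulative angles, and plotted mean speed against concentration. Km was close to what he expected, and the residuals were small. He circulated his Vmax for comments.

The telling detail is that only a handful of tracks per chamber were rings. Many of those dots could be motors whose orbits are hidden by noise, and the visible rings can be the slow ones. Vmax could be low by something like a fifth even with the expected Km and small residuals. That size rests on little evidence and may depend on the setup. Extra drag on wide orbits is a possible but unproven explanation.

Running the dots through his existing script would also give low speeds, since false center crossings cost revolutions. He needs to replace both the picking and the measurement.

He should retrack everything, including the ATP-free chamber, dropping only tracks that jump between beads and pairs revealed by brightness or radius. For each bead, the two-sided power spectrum of x + iy gives F in the motor's direction and R against it. Undirected noise cancels on average in F − R. The bead's score is sum(F − R)/sum(F + R), taken up to 5,000 Hz from either 10 Hz or 5% of the typical rate, whichever is less.

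If a bead pauses, he should use a robust piecewise angle fit to isolate its longest spell above a third of peak speed. He then fits a Gaussian to that spell's F − R and records the center as its rate. Reasonable opening requirements are a score of 0.15 overall, 0.2 while turning, and 80% of the difference area in the Gaussian. No ring is needed, but rotation must be sustained, mostly forward and well under 5,000 Hz.

On a plot of score versus apparent angular speed, the control should balance around zero and ATP should extend one side. He should stiffen the criteria until hardly any controls survive, estimate false positives with mirrored criteria, and refit the mean speeds.

Finally, beads with at most 2% of points within a third of the orbit radius should give matching angular and spectral rates. Any spectral gap between them and the other rotors then reveals the effect of his selection.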